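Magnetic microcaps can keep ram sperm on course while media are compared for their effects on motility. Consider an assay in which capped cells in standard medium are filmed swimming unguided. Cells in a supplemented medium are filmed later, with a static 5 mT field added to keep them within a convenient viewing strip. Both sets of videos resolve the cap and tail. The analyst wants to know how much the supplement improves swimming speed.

Each recorded speed is the product of beat frequency and distance per beat, and both depend on how the head is held. Cavity fit mainly affects frequency. A static field can lengthen the advance per beat, probably by restraining yaw and altering the waveform. For capped bull sperm, the gain can be about 1.6-fold. A direct comparison here could thus credit the supplement with the magnet's effect.

Film both media with the field off and on, using one cap design, for three seconds at about 500 frames per second. Smooth positions over 0.1 seconds to find speed v, measure frequency f from flagellar curvature, and calculate v/f. Judge the supplement only between recordings at the same field. Within each medium, higher v/f at unchanged f is the expected mark of the field. Verify it by switching the field around a single swimmer, and exclude pulling by observing empty caps.

Simply dividing by 1.6 is unsafe, because that figure has a slender basis and must be remeasured for ram sperm.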